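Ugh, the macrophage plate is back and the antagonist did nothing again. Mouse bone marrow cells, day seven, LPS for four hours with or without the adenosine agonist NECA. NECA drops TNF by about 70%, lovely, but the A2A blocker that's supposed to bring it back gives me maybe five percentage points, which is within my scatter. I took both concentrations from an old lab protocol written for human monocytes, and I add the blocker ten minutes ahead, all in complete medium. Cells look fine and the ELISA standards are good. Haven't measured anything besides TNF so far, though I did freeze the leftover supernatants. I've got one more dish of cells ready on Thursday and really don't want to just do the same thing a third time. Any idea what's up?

My best bet is too much NECA. It activates all four adenosine receptors, and at micromolar doses it can both outcompete your blocker at A2A and suppress TNF through A2B, which mouse macrophages also express. Less likely, the blocker is underdosed in serum or its stock has gone off.

On Thursday, run NECA at 0, 0.01, 0.1, 1 and 10 µM against vehicle, an A2A blocker (say 300 nM SCH 58261), an A2B blocker (300 nM PSB-603) and both. Triplicates fit a 96-well plate at 50,000 cells per well. Use fresh stocks, pretreat for 30 minutes, match the DMSO and include wells without LPS. If you can borrow the A2A agonist CGS 21680, add it at 100 nM with and without your current blocker.

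Rescue only at low NECA means your dose was too high, while rescue that needs the A2B blocker implicates that receptor. If you can't even reverse CGS 21680, replace your blocker or raise its dose. Should nothing arrive in time, run the NECA curve against your usual blocker concentration and ten times that, remembering that selectivity suffers at the higher dose.

Leave the supernatants frozen, since more cytokines won't identify the receptor. Do check that your stock is fully dissolved, as several of these antagonists precipitate readily on dilution.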